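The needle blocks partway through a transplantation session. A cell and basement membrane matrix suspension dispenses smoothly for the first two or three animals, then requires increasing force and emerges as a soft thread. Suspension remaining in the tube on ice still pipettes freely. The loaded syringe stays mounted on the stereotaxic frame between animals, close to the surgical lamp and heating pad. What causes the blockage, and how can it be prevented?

The matrix is gelling inside the syringe and needle. Basement membrane extract starts to set above roughly 10°C, and such a small volume warms within minutes near a lamp and heating pad. The soft thread is extruded gel, while the stock stays fluid because it is cold.

The most reliable fix is to load one animal's dose at a time into a chilled syringe, only once the site is ready and the coordinates are set. Mix the stock gently first. Immediately after each injection, flush with cold sterile saline or PBS and return the syringe to ice in a sterile sleeve. Alternating two syringes avoids delays. Move the lamp away or use an LED, but keep the animal on its heating pad.

If resistance rises, change the syringe, since forcing it can damage cells and deliver a sudden bolus. Flag animals already injected against resistance, because their doses are uncertain.

To confirm the cause and find your working time, mount a dummy load under the same conditions and dispense a little every minute. If a fresh, cold load also blocks, suspect cell clumps or a tissue plug, and strain a single-cell suspension or use a wider needle.

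For infusions that outlast that working time, fit a cooling sleeve, reduce the matrix concentration, or omit the matrix if the graft doesn't need it.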